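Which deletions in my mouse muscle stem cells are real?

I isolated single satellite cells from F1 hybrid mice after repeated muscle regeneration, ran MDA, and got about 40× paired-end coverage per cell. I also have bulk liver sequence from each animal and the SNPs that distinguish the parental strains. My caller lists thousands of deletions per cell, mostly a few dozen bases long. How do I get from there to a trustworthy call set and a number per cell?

Many will be chimeras created during MDA, and your strain SNPs can expose them. A chimera usually coexists with intact copies of its parental chromosome, whereas a real deletion leaves none.

It is tempting to reject anything with a reference read on that chromosome, but expect that to cost you around three real deletions in ten. Mapping and clipping mistakes disguise the occasional deletion read as reference. **Forgive one such read, then let a fitted cutoff handle the extra artifacts.**

1. Assemble a consensus from the clipped bases at each breakpoint. A read supports the deletion if it matches at over 70% identity and is either clipped within 3 bp or unclipped but mismatched to the reference. Add flanking pairs with inserts more than three standard deviations above average.
2. Among reads that also reach a strain SNP, require two or more supporters. Assign the deletion to the allele with more. Drop it if any linked SNP shows two or more non-supporters on that allele, or even one supporter on the opposite allele.
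3. Drop it too if more than 40% of supporting pairs are inverted, or if heterozygous SNPs within it average above 10% minor allele fraction.
4. Use the liver to remove inherited deletions, and discard sites where the liver data are uninformative.
5. In each cell, divide candidates with c supporters by positions with c phaseable reads to get T(c). Fit T(c) = k1 + k2·exp(−k3(c−2)), keeping all parameters nonnegative. The constant represents real deletions and the exponential represents errors. Keep calls at or above the smallest cutoff where the summed error term is under 10% of summed T, counting from that cutoff up. Omit cells that won't fit or show no decay.
6. Scale k1 to the genome for your per-cell number, since raw calls cover only phaseable sequence.

Your hybrids make checking easy. See how many known, phaseable strain deletions survive with zero versus one stray read, and repeat whenever depth or chemistry changes. For precision, use unamplified DNA from a related clone if you can, because early chimeras will reappear in resequenced MDA product. Kilobase events are poorly validated, especially those with junction homology, so look inside them for loss of coverage and heterozygosity.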